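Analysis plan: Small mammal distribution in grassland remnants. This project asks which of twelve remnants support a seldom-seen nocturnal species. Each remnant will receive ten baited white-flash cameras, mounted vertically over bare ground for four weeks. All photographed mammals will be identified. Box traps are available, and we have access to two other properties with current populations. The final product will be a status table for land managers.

**Calibration.** We will first alternate cameras and box traps on the two occupied properties, withdrawing camera bait while traps are open. Neither bycatch nor success with related species will count as validation, because busy cameras can largely miss a resident. In Julia Creek dunnarts, the nightly shortfall against box traps can be about tenfold. Findings differ among research groups, so this step checks which method suits our target.

**Estimation.** For each method, p will equal independent target detections divided by working trap-nights. A new camera event will require a ten-minute gap. We will note whether other animals are filling traps.

**Interpretation.** Every blank remnant will be reported with P = 1 − (1 − p)^n, where n is its working effort. We will recalculate using 95% Poisson limits on the count, and again including ambiguous images. Recaptures, patchiness and lower density all make P optimistic.

**Decision.** Remnants below our chosen threshold of 0.95 will be marked inconclusive. For these we will recommend at least ln(0.05)/ln(1 − p) trap-nights with the better method, spread across locations and sessions.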